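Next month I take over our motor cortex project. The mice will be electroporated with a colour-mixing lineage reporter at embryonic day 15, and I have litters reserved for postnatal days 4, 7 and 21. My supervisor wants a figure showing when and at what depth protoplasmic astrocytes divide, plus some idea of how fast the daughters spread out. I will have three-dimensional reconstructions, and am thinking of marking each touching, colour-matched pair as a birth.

I shouldn't mark those as births. I can expect about a fifth of the labelled protoplasmic astrocytes to be in such doublets at each age, although clones largely stop growing after day 7. Doublets turn up at all depths, while recent divisions are mostly in the upper layers. My figure would show too much late division and lose the depth pattern. Some early doublets are cycling, but position won't tell me which.

The essential change is to book EdU injections before any pups are fixed. I'll inject either 24 or 48 hours ahead, and compare ages at matching intervals. For each mouse and depth band, I'll calculate the EdU-positive share of labelled protoplasmic astrocytes. Ki67 is my alternative, bearing in mind that a negative cell could have last divided yesterday or a week ago.

Next I'll assign sisters. They must have the same colour combination, one carried by under 2% of labelled astrocytes, and be less than 600 µm apart.

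Then I'll classify sisters closer than the mean nuclear size, around 6 µm, as doublets. I'll put the threshold in the legend and keep day 21, where the mismatch with proliferation should be plain.

For spreading, I'll compare three-dimensional distances between EdU-positive sisters at 24 and 48 hours after injection, with fixation at both day 4 and day 7. That means four groups. On average, new sisters separate at both ages, though less at day 7.

It is tempting to write that the doublets are stuck. Some later pairs probably do stall, but my distances won't prove that they stay stalled. Some could also be single cells with two nuclei, even if both nuclei contain EdU.

Neither possibility alters the design. I'll make EdU the proliferation panel, put separation in a second panel, and show doublets in a third headed "Spatial arrangement".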